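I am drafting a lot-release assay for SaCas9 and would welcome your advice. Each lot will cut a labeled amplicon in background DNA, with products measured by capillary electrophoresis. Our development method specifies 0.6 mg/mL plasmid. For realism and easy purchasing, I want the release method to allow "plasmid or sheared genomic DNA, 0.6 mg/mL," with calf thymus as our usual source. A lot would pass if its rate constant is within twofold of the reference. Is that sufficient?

Add a limit on the fraction cleaved, and name the DNA. With SpyCas9, this much salmon DNA can leave about four fifths of the target uncut even though the fast rate resembles that in plasmid. Its sequence variety and many ends may add binding sites. Your criterion would pass such a reaction.

Check whether SaCas9 responds that way to calf thymus DNA. Run the reference lot without background and with each DNA at 0.6 mg/mL, measuring product over total target at 1, 10 and 120 minutes. Should the backgrounds differ or product be absent, a reasonable opening move is a separate series for each at 0, 0.01, 0.05, 0.2 and 0.6 mg/mL.

At a dose giving readily measured product, collect replicate two-hour curves. Fit two exponentials with free amplitudes, or one if the slow phase is unresolved, and derive acceptance limits from their variability.

Allow alternative DNAs only where rate and plateau both agree. For this draft, specify one preparation at one dose and require lots to meet both limits.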